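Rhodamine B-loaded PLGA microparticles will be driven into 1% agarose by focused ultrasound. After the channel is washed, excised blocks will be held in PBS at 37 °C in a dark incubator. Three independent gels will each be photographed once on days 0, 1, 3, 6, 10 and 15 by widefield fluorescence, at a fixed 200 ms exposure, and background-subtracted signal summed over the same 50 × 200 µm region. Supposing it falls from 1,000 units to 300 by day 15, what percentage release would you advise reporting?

I'll follow the dye from the particles onwards. Anything lost during ultrasound or washing is gone before the first image, so my baseline is the dye present on day 0. Afterwards, micron-scale particles should stay largely trapped in the agarose, while freed dye diffuses out of such a small region in minutes and into the PBS over hours. With an ample bath, little released dye should remain to be counted.

Could the dye bleach instead? Six 200 ms exposures total just 1.2 seconds, with dark storage between them. Explaining the decline would require about 20% bleaching per exposure, which is implausible for rhodamine B under ordinary widefield illumination, even allowing for brief focusing.

Could the remaining dye change brightness? Rhodamine B stays fluorescent under the mild acidity expected in small, buffered particles. Heavy loading could cause self-quenching that eases as dye leaves, making me underestimate release, but nothing given points to that. It is a reason to label the number as a fluorescence estimate.

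I would report approximately 70% release by day 15, calculated as (1,000 − 300)/1,000, and describe it as "estimated from loss of local fluorescence relative to the washed day 0 gel."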